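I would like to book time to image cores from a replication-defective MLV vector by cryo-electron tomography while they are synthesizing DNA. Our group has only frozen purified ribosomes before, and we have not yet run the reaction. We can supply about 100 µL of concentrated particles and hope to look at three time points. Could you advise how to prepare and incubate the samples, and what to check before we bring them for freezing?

Get the reaction working by qPCR before booking microscope time, ideally on a separate batch. Your 100 µL should cover freezing, at 3 to 4 µL per grid, but little optimization.

Include millimolar ATP, because with only IP6 and dNTPs, MLV cores can look intact yet make little long DNA. I would start with 25 mM Tris pH 7.4, 75 mM NaCl, 3.3 mM MgCl2, 6.7 mM neutralized ATP and about 60 µM each dNTP at 37 °C. Don't raise magnesium to match the ATP without testing. Titrate melittin from about 3 to 12.5 µg/mL to open the envelope, and compare 0, 40 and 80 µM IP6. Choose by DNA yield, since excess IP6 preserves cores but inhibits synthesis.

Treat intact particles with DNase to remove plasmid, then wash it away. Measure early and late products against a control without dNTPs, and one without ATP to check its effect in your buffer. Let a 10 hour time course guide freezing, with 0, 2 and 6 hours as provisional choices.

Check particle integrity and abundance by negative stain, aiming for roughly 10^11 to 10^12 particles per mL. Remove sucrose or glycerol, which reduce contrast. Cores are much more fragile than ribosomes, so bring fresh, intact particles on ice, permeabilize on site, and avoid pelleting or vortexing afterward.

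Stagger four 20 µL reactions to finish together: your three time points and a control incubated without dNTPs. Freeze three glow-discharged holey carbon grids each, adding 10 nm gold if needed, and save the remainder for qPCR. If screening shows few particles, try thin continuous carbon.

Please send your vector's biosafety approval beforehand, and book a screening session first.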